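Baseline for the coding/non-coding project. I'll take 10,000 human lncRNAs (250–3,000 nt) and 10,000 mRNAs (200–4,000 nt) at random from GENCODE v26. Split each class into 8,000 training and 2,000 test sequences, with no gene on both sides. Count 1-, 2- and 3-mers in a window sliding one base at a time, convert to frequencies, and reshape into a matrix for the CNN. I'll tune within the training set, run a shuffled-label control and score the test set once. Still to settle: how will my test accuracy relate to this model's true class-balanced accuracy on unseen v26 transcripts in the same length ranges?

Let's follow a transcript from GENCODE to the final score. We first leave behind anything outside the length ranges, but our target population excludes those too. Random sampling then represents each class, and with 2,000 test sequences apiece, ordinary accuracy equals class-balanced accuracy.

At the split, grouping by gene stops shared isoform exons from crossing over. Paralogues and repeats can still cross, but to inflate the score they would have to make test sequences more familiar than other unseen v26 transcripts, which have the same sorts of relatives. If anything, we are slightly conservative when the unseen pool includes isoforms of training genes.

Next, each sequence becomes 84 frequencies, losing reading frame and long-range order. GC content and a trace of length survive, and the CNN may exploit them. That affects what it learns, but those cues work equally well in our target population, so they don't bias the estimate. Tuning stays inside the training set, and scoring once adds no selection effect.

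That leaves sampling error. With 4,000 independent sequences and an illustrative accuracy of 85–90%, the standard error is roughly half a percentage point. Isoforms within the test set tend to succeed or fail together, but even halving our effective sample size raises it only to about 0.8 points.

We should therefore expect test accuracy to be an essentially unbiased estimate of this model's true class-balanced accuracy on that population, usually within roughly one to one and a half percentage points either way.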